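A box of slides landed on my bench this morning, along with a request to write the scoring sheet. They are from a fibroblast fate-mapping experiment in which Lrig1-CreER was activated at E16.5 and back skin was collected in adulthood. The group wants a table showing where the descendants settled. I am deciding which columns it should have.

Columns for "upper dermis" and "background" would throw away real descendants. Weak induction would leave me mostly dermal papilla and arrector pili, but strong recombination also gives plentiful sheath labelling, reticular fibroblasts and rare Sca1+ cells between adipocytes. Each of those gets a column, as does papillary dermis. For each mouse, I will enter reporter-positive PDGFRα+ cells over total PDGFRα+ cells, starting with one litter to gauge efficiency. Background must come from uninduced skin. I have no dependable figure for the reticular share, so my own counts must supply it.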